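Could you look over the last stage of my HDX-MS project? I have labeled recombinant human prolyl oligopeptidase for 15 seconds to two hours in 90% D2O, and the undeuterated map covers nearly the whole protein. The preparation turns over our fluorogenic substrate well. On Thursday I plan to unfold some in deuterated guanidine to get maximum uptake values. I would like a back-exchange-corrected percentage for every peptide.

Block the active site before the enzyme meets any guanidine. This protease can cleave itself even in 6 M denaturant, despite normally accepting only short peptides. Your maximum-uptake sample would then lack certain peptides containing proline or alanine, and no change to the quench could restore them.

Try a 13-fold molar excess of a subnanomolar covalent inhibitor for 30 minutes at 25 °C. The necessary dose and the extent of loss are not established, so confirm inhibition with your fluorogenic substrate. Set up a solvent-only tube alongside it, as the inhibitor may make the catalytic peptide undetectable at its normal mass.

Bring both to 6 M deuterated guanidine with reductant and 90% deuterium. Leave them for about three hours at 25 °C, then treat them like your time points.

Check intensities against your map. Peptides restored by inhibitor should take their maximum from the inhibited tube, while the catalytic peptide takes its maximum from the solvent tube if it survives. Divide each labeled mass gain by that maximum gain and multiply by 100. Mark anything absent from both as uncorrected.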